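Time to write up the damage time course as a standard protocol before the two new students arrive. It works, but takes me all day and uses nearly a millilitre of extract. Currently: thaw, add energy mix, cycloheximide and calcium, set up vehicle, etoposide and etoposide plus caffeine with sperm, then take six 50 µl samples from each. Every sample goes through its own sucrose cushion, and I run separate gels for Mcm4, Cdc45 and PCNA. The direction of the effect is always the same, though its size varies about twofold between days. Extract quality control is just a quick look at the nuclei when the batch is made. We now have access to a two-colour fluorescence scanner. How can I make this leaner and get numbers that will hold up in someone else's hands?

I would cut to four 20 µl samples per condition, say at 40, 50, 60 and 90 minutes, using about 300 µl of extract. Split one master mix containing sperm, and spin each time point's three cushions together.

Add etoposide once nuclei form, around 30 minutes. Added with sperm, it can stunt nuclei and lower chromatin-bound Cdc7 independently of the checkpoint. This may not hold everywhere, so compare both timings first. Your Mcm4 effect may disappear with later dosing.

Run one gradient gel, cut the low-fluorescence membrane, and scan Mcm4, Cdc45 and PCNA alongside histone H3. Check linearity once with a dilution series, normalise to H3, and express results relative to that day's vehicle peak.

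The twofold variation probably reflects extract quality and timing. Freeze single-use aliquots, fix the sperm concentration and DMSO percentage, and accept only batches that form nuclei by about 30 minutes and replicate most input DNA by 120. Report at least three independent extracts, and have both students reproduce your result on one batch before finalising the protocol.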